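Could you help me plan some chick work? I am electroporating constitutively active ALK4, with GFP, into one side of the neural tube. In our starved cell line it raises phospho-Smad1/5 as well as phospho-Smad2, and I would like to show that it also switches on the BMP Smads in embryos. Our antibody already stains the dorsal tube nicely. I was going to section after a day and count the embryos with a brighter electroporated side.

Score dimming too, because your construct could lower the signal. Starved cells have little BMP activity to lose, whereas the dorsal tube has plenty.

First, list what the pathways share. ALK4 and BMP type I receptors both use ACVR2A and ACVR2B, which you are leaving at native levels. Excess ALK4 could tie them up.

Second, and most importantly, make two predictions: how much native BMP signal will survive, and how much ALK4 will contribute directly. You will see their sum. If type II receptors are limiting and the preferred substrates, Smad2/3, keep ALK4 occupied, expect a net fall. Weak expression or plentiful type II receptors, including BMPR2, would make that less likely.

Third, look dorsally for loss and further ventrally for gain. Map GFP in each section, and use the untreated side to confirm that staining worked. Knock down the native BMP type I receptors in other embryos as a reference for loss.

Fourth, electroporate ACVR2A with ALK4, and also alone, keeping the ALK4 dose constant. Restored signal supports competition for the partner, and it may overshoot. This is indirect evidence, since extra partner could also strengthen ALK4 itself.

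Fifth, deplete Smad2/3 with and without ALK4. A rise confined to the combination suggests substrate competition. Remove the proteins, because missense versions may still compete.

Sixth, repeat that combination with the BMP type I receptors knocked down. Persisting signal supports the direct phosphorylation you hope to show.

Finally, knock down native ALK4 before claiming that it normally restrains BMP signaling. Overexpression cannot establish that.

The case for this kind of suppression rests on limited, qualitative evidence from flies, so let these controls decide whether it holds in chick, and assess each stage separately.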